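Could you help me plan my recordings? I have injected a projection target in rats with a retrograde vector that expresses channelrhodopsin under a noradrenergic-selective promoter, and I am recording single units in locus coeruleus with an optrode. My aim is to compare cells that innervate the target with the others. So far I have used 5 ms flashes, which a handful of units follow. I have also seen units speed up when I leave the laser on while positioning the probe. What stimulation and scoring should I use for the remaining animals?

Make long pulses your deciding test, and count consistently excited units as tagged even if they ignore your flashes. The cells that speed up during positioning may well belong in your projection group.

Retrograde expression is often weak, and these neurons take time to charge. A large photocurrent may reach threshold in several milliseconds, while a small one needs fifty or more. Requiring short-pulse locking could therefore cost you a third to a half of your excited units. It also buys little protection, since driving noradrenergic cells seems to suppress their unlabelled neighbours.

Here is the sequence I would use. Settle the repeats, intervals and significance cutoff in a pilot.

1. Use light as you advance, so that you find silent cells. At each site, collect two minutes of baseline and check for broad spikes and a burst then a pause after contralateral hindpaw pinch.
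2. Apply ten to twenty blue pulses of 1 s at roughly 20 mW. Leave 15–20 s between them, or more if recovery is incomplete.
3. Run a paired permutation test on spike counts during each pulse versus the second before. A consistent increase at p < 0.01 earns a tag if evoked and spontaneous waveforms match.
4. Score flat or suppressed units as untagged when nearby responses show that light arrived. They might still project to your target. Only bad isolation, erratic responses or uncertain illumination make a unit ambiguous.
5. Finish with twenty pulses at each of 5, 20, 100 and 200 ms, spaced by 3–5 s. Report latency, jitter and spike probability purely as descriptions.
6. Stain for dopamine β-hydroxylase. If the opsin has spread to other cell types, return to strict timing. Unresponsive neighbours argue against heating or arousal, and opsin-free rats will test for light artefacts.

The supporting evidence is thin and other labs' experience is mixed, so verify some slow units by antidromic collision, along with any whose identity is crucial.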